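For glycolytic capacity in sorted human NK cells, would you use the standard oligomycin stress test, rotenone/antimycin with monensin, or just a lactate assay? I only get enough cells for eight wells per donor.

I'd use rotenone/antimycin with monensin. Oligomycin alone can underestimate capacity because resting NK cells need little ATP, whereas monensin raises demand through the sodium pump.

1. Spin about 200,000 cells per well onto a poly-D-lysine-coated 96-well plate, in bicarbonate-free medium with 10 mM glucose and 2 mM glutamine.
2. Read baseline, inject rotenone/antimycin (0.5 µM each), then monensin (about 20 µM), then 2-DG (50 mM), taking three readings each.
3. Run four replicates per condition, plus cell-free blanks, and report proton efflux per cell.

Titrate monensin on one donor first, and keep post-sort rest and cytokines consistent, since both affect glycolysis. Some acid after monensin may not be glycolytic, so give two glutamine-only wells in that pilot the same injections to gauge how far capacity might be overstated.

Choose oligomycin if you need to match published stress tests. Below roughly 100,000 cells per well, I'd switch to a luminescent lactate assay after an hour with rotenone/antimycin and monensin.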